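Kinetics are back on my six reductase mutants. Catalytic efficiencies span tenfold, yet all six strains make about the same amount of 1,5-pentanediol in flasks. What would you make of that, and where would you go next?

The reductase probably isn't limiting production in flasks. Even your weakest mutant seems to keep up, so control lies elsewhere, most likely in precursor supply and then in NAD(P)H supply. It is also possible that the better enzymes express poorly, or that the efficiency gains are mostly in Km and count for little at intracellular substrate levels.

Don't simply pick the fastest, though. If your reductase makes the aldehyde, it can outrun the next step at fermenter flux and poison the cells, so a slow mutant may win. That is uncertain, so test it. Estimate activities as kcat × S/(Km + S) at plausible substrate concentrations S, then run the fastest, slowest and a middle mutant against wild type in fermenters. Follow diol, biomass, residual acid and, if possible, aldehyde. Replicate the winner and confirm it in fed-batch before further mutagenesis.

Meanwhile, I'd run a flask time course with the fastest and slowest in triplicate, because equal endpoints can hide different rates once the carbon runs out. Measure diol, glucose, growth and pathway intermediates, and compare soluble reductase levels. Alongside that, express one variant at low and high levels. If the production rate stays flat, more activity won't help in flasks.

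Then feed a few intermediates separately at 1 to 2 g/L, such as 5-aminovalerate or 5-hydroxyvalerate if your route uses them. More diol puts the limit upstream of that compound, so strengthen those steps. No response points to uptake, a later step or cofactors. If the reductase's substrate accumulates regardless of enzyme level, check cofactor supply. For a carboxylic acid reductase, also check phosphopantetheinyl transferase activation and the final alcohol dehydrogenase, where an NADH-dependent replacement may spare NADPH. Leftover acid needn't mean a slow reductase, since excess aldehyde can be oxidized back.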